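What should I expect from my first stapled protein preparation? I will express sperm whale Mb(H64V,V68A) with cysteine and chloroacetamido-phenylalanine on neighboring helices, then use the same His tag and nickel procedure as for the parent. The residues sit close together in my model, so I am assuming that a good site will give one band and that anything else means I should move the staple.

You may see dimers and larger species even if the site is good. Stapled myoglobin can oligomerize when tagged and nickel-purified, although the evidence is only qualitative and nobody knows why that route is worse. Since myoglobin purifies readily without a tag, omit it and use cation exchange at pH 6.0, followed by a night near pH 8.5 and exchange into neutral buffer. Expect mainly monomer, with about a quarter dimer in some constructs. Judge the site on that material, using both a gel and mass spectrometry.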